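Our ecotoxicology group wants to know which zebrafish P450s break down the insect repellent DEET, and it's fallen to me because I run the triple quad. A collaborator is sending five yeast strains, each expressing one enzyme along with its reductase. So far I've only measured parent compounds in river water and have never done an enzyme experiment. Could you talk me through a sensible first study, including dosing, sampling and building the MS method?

Start with a screen in live yeast and measure metabolite formation, since 1% conversion gives a clear peak while 1% parent loss is invisible. Ask your collaborator for a reductase-only control strain, the induction protocol and a known substrate for each enzyme, where available.

Induce three independent cultures per strain, adjust to the same density (OD600 around 5), and dose 2 mL portions with 10 or 100 µM DEET, keeping methanol below 0.5%. Shake in glass tubes at 28 °C alongside cell-free and undosed controls. At 0, 2, 6 and 24 hours, mix 100 µL of culture with 100 µL of cold acetonitrile containing deuterated DEET, centrifuge and dilute fivefold with water.

Use C18, a water/acetonitrile gradient with 0.1% formic acid, and positive electrospray. Start with m/z 192 to 119 and 91 for DEET, 208 to 135 for ring-methyl hydroxylation, 164 to 119 for N-deethylation, 206 to 133 for the aldehyde, and 222 to 149 for the carboxylic acid. Optimise on standards, or generate the main metabolites with rat liver microsomes and NADPH. Divert the salts to waste and run frequent blanks, as these doses could contaminate your river work.

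A hit is a peak that grows over time and clearly exceeds the control strain. The acid alone counts, because the P450 or yeast enzymes may oxidise the ring-methyl alcohol further and leave none by 24 hours. Check the early samples for it. Retest negatives as microsomes with 1 mM NADPH even if the known substrate worked, since live cells can miss activity. Measure P450 content before ranking the enzymes, because expression will differ.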